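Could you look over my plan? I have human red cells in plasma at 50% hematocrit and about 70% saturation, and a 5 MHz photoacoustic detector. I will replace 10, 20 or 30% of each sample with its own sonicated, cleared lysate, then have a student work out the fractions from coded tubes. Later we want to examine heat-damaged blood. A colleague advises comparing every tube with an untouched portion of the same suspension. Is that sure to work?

Yes, for rough fractions in your coded tubes. Cleared lysate lowers apparent total hemoglobin about one for one, so without that reference it simply looks like low hematocrit.

Record at 700 and 905 nm, normalize for fluence and gain, and unmix to get total hemoglobin, T. Report 1 − T/T0, with T0 from the untouched portion. Expect to miss a few percent and to be up to roughly ten points off higher up.

For heated blood, the formula is unvalidated, because your spin may be discarding hemoglobin. First freeze-thaw some suspension, confirm lysis microscopically and keep everything. Mix it 30:70 with intact cells, and verify with a fully lysing assay that its hemoglobin equals the unlysed control's. Compare amplitudes in three preparations, matching oxygenation, temperature, stirring and geometry. Include a 30:70 saline dilution, which must clearly read lower.

If the lysate reads lower too, stop calling the signal hemoglobin, try unspun lysis standards and validate them against free hemoglobin. If only saline does, keep your hemoglobin calibration up to 30% lysis and measure damage in the supernatant.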